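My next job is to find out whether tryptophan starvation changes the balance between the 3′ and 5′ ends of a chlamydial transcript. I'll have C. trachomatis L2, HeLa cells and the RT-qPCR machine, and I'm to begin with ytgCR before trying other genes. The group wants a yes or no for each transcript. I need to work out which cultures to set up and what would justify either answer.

The standard approach would be to take tryptophan out, confirm starvation, and call a steady ratio a no. For ytgCR, that would give me the wrong answer. Withdrawal leaves its ratio unchanged, yet indolmycin and interferon-gamma both bring it down. The markers would reassure me all the same, since the medium boosts trpRBA around a hundredfold in 6 hours and causes persistence in a day if applied from infection. Neither tells me that I've reached conditions for polarity.

So the essential addition is 120 µM indolmycin in the tryptophan-free medium. I could speculate that the host's leftover tryptophan keeps some tRNA charged, but timing or cell line might equally be responsible. I don't have to resolve that, because the drug stops charging directly.

I'll seed one batch of HeLa cells and infect them together. At 8 hours, I'll change them into replete medium, withdrawal medium, or withdrawal medium with the drug, and at 28 hours I'll harvest everything. If I varied the host or the clock between groups, I couldn't attribute a difference to treatment.

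Every RNA sample gets a trpB assay and two ytgCR assays, one upstream and one downstream of the three tandem tryptophan codons. I'll calculate downstream over upstream and compare it with the replete cultures.

My negative control will be ctl0174. I might have reached for ompA, but this regimen polarizes that as well. For a positive control I'll use ytgD:ytgA. Bicyclomycin reverses its fall after indolmycin without rescuing the ratio inside ytgCR, so I mustn't treat the two as interchangeable.

I'll fix my rule now. If neither treatment moves ytgCR, I troubleshoot and report no negatives. If both lower its ratio, I can use medium alone for this response. If withdrawal turns on trpB and only indolmycin lowers the ratio, the drug goes into all my polarity experiments.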